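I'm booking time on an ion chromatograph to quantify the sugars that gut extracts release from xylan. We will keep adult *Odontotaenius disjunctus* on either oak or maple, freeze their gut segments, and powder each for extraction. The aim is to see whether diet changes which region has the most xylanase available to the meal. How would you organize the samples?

Powdering whole segments is routine, but it counts wall enzymes together with those in the meal, and chromatography cannot separate their products afterward. On oak, this puts the midgut first. Its collected contents, however, retain only around a fifth of its activity, and the combined hindgut contents clearly surpass them. The split on maple could differ.

Do the separation before freezing. Weigh the beetles and open each segment lengthwise in HEPES, at pH 8.4 for midgut, 7.2 for anterior hindgut and 6.8 for posterior hindgut. Cut through the peritrophic membrane, recover the contents with all their wood, and store the walls apart.

Sonicate and spin the contents, then wash the pellet and extract it in CelLytic B to recover particle-bound enzyme. Run xylan digests with both supernatant and pellet extract, subtracting sugars present at time zero. Sum their activities per gram of beetle, and combine the hindgut compartments.

For maple, check that contents and walls add up approximately to intact segments from additional beetles. Base the diet comparison on the luminal rankings, with wall activity as a separate result.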